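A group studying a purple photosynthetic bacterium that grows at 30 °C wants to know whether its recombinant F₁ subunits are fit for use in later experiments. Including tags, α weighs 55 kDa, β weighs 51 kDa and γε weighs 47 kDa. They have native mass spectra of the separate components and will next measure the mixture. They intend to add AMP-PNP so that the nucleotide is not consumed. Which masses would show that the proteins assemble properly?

The test follows from the way the complex is built.

First, α and β join γε as pairs, so the expected masses form a ladder:

M(n) = M(γε) + n[M(α) + M(β)] = 47 + 106n kDa.

The rungs are 153, 259 and 365 kDa. An ion appears at M/z, so for LILBID divide each by one through five. Because ε is easily lost, mark the corresponding positions without it.

Second, reaching one rung does not guarantee the next. The third pair appears sensitive to changes at the nucleotide site that earlier pairs tolerate. AMP-PNP can therefore end the ladder at n = 2 where ATP, ADP and ATPγS reach n = 3. With AMP-PNP alone, perfectly good subunits could give only 259 kDa and be discarded.

Third, it follows that the nucleotide must be varied while the proteins stay the same. Prepare five 3:3:1 mixtures of α, β and γε with 2 mM MgCl₂. Give four of them 2 mM ATP, ADP, ATPγS or AMP-PNP, leave the fifth without nucleotide, and hold them at 4 °C for one hour.

Fourth, a spectrum shows only what survives measurement. Retain magnesium and nucleotide in the ammonium acetate, and use mild desorption. Read the highest rung for each mixture separately, counting 365 kDa as missing only if ATP yields it under the same settings.

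Fifth, an absent ring may be either unformed or fragile. Seek it by size-exclusion chromatography and by adding δ, whose binding seems to require a finished ring.

Finally, mass establishes composition alone. Assay ATPase activity beside cell-assembled enzyme, because reconstituted material can be some hundredfold less active, or worse.

The ladder is arithmetic, but the AMP-PNP endpoint is provisional, and laboratories have had mixed results. Check it with these five mixtures, and do not carry it over to preassembled F₁ or to thermophilic rings that need no nucleotide.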